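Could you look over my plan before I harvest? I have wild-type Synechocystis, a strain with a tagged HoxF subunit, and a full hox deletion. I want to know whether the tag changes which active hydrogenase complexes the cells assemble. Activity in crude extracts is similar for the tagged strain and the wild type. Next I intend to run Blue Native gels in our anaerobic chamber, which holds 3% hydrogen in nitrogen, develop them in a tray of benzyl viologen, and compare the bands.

Stain in a sealed vessel under 100% H2, and use the open tray only for comparison. Dissolved hydrogen is about 0.8 mM times its partial pressure in atmospheres, so your chamber supplies just 24 µM. Hydrogen is the substrate and also helps reactivate oxidized enzyme. Complexes tolerate a shortage unequally, so even a major one could be invisible in both strains, along with any effect of your tag on it.

Run duplicate chilled, anoxic gels with all three strains at equal loads of 200–400 µg per lane. Inside the chamber, seal one in anoxic buffer with 1 mM benzyl viologen. Flush it with pure hydrogen at a safely vented station, keep it under that gas, and photograph it unopened until no new bands appear. Give the tray gel the same dye and time.

Send active bands absent from the deletion for mass spectrometry. Before blaming the tag for a missing band, slice the lanes and check that subunits have shifted. The evidence for hidden forms is qualitative and comes from one enzyme, so your paired gels are the check.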